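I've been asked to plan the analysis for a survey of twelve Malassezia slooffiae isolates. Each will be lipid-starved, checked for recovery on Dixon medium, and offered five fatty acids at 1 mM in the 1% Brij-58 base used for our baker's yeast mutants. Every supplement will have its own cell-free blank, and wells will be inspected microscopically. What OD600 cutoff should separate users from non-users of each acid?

Cloudy fatty acid aggregates passing for cells would be the usual concern, but the matched blanks and microscopy already cover that.

A cutoff also assumes that a capable isolate would give a positive signal. Every test well here shares a delivery agent whose credentials come from another genus. If an ingredient like that is unsuitable, it pulls all the responses down to baseline, and any threshold then sorts noise. Recovery on Dixon medium shows that the cells are alive, but says nothing about whether they can grow in the test base.

I have a specific reason to doubt this base. Brij-58 is fine for Saccharomyces synthase mutants, but starved M. furfur and M. pachydermatis fail to grow in it on palmitic or oleic acid, both of which they use readily in 1% Tergitol NP-40. The difference is unexplained and rests on one strain of each, so for M. slooffiae it is a suspicion. If it holds, I would label capable isolates as non-users, and a lenient cutoff might pick out only those with the most residual lipid.

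Before fixing a number, I'll ask for a pilot with each isolate in four conditions: 1% Brij-58 and 1% Tergitol NP-40, each with and without 1 mM palmitic acid, followed for 72 hours. If the pattern carries over, only Tergitol with palmitic acid should give growth. In that case the survey moves to Tergitol, and I'll set the cutoff above the scatter of the inoculated Tergitol-only wells, with palmitic acid as the positive reference.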